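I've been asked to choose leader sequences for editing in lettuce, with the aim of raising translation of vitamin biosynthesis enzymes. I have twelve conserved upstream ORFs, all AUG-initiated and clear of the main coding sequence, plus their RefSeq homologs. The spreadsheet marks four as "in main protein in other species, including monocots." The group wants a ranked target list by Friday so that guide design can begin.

My ranking depends on which of these are repressors, and that spreadsheet comment can't tell me. Real regulatory uORFs can be fused in about a quarter of homologous transcripts, even in remote lineages. Dropping those four could cost us our best target.

I need denominators. I'll take tBLASTx hits to each uORF (E up to 2000) whose largest ORF matches the enzyme in frame (E below 0.1). Given at least ten, I'll calculate the fraction with the uORF match inside that ORF, in any frame. Fractions of 0.3 or more get shelved, once I've checked that known plant regulators pass on this release. That check matters because only one family anchors the boundary.

Survivors need the same peptide region in three orders, median pairwise Ka/Ks below 0.5 with one sequence per order, and a look at protein and isoform records.

Anything just below 0.3 gets listed as "unresolved, test before editing," since an edit might damage the enzyme. I'll request native versus frameshifted leader reporters, with start and stop preserved, corrected for transfection and mRNA. Derepression moves a target up, while no change leaves it open.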